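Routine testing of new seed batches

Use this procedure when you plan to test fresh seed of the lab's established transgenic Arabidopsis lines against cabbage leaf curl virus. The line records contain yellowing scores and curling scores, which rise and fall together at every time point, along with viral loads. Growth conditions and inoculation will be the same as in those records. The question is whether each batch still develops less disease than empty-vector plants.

1. Give each plant the usual combined score from 1 to 5. A single score misleads when one symptom improves while the other persists, but in these lines they move together, so it represents both.
2. Score about ten plants per batch at days 10, 14 and 28, to cover early and late disease.
3. Compare each batch with infected empty-vector plants by Mann–Whitney test, since the scores are ordered categories.
4. Release the batches that score lower than the controls, as they still show the expected protection.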